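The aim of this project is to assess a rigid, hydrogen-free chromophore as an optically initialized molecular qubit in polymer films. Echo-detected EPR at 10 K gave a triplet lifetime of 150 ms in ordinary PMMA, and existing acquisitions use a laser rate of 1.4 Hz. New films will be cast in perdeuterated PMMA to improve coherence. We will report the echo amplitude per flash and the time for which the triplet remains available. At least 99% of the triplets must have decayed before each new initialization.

The lifetime in the deuterated film will be treated as unknown, and probably longer, until it has been measured. Reusing 150 ms would assume that the host has no part in triplet decay. However, 1/τ = k_intrinsic + k_matrix, and our total is only 6.7 s⁻¹. Host deuteration could remove roughly 1 s⁻¹ of this, even though the chromophore has no hydrogen to replace.

1. We will adopt a provisional lifetime of 1.3 to 1.4 times the existing value, or 195 to 210 ms. Support for this factor is narrow and does not extend to PMMA, so it will serve only for scheduling.

2. We will limit the laser rate using f ≤ 1/[τ ln(1/r)], with the residual fraction r set to 0.01. A 210 ms lifetime permits about 1 Hz. The existing 1.4 Hz would leave about 3% and fail our initialization requirement.

3. Before collecting qubit data, we will record echo intensity against delay after the flash in the deuterated film at 10 K. The laser will run at 0.5 Hz, and delays will reach 1.5 s to cover more than five expected lifetimes.

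4. Early polarization loss and the later decay of the thermalized, absorptive signal will be fitted separately. The later time constant will be accepted as the lifetime only if spin–lattice relaxation is much faster.

5. The working rate will be recalculated from that fit. It will be accepted if amplitude per flash and fitted lifetime are unchanged, within uncertainty, at half the rate. Otherwise we will lower it and repeat the check.

6. Each lifetime will be reported with its polymer, isotopic composition and temperature, and any phosphorescence comparison will use a matching film. To assess an isotope effect, we will calculate Δk = 1/τ_H − 1/τ_D from ordinary and deuterated films cast, dried and degassed identically, since oxygen and film quality may also alter decay.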